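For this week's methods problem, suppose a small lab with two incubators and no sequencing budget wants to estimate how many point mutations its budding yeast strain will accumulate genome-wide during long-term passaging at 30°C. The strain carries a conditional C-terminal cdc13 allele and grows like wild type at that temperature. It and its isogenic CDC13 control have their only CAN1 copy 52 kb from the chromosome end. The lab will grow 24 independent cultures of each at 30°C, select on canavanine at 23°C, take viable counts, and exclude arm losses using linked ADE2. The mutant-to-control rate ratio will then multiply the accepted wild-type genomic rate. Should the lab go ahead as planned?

We want a genome-wide number from one gene, so we need the cdc13 allele to change the mutation rate at CAN1 by about the same factor as everywhere else. That would be a reasonable starting point for a defect that travels with every replication fork, such as poor proofreading.

First we can check the measurement itself. Twenty-four cultures per strain should resolve a severalfold difference, plating at 23°C protects mutant colonies from temperature-dependent death, and viable counts correct for unequal survival. ADE2 removes resistance caused by losing the arm. We should therefore get a usable ratio for this locus.

Now we ask where the damage occurs. Cdc13 caps telomeres, and when capping falters, resection proceeds inward and can expose tens of kilobases of single-stranded DNA. That DNA is vulnerable to base damage, and filling it back in can introduce point mutations. Such cells keep the arm and usually a working ADE2, so they pass our filter. At 52 kb, we cannot assume that CAN1 is out of reach. Nor does normal growth at 30°C settle it, since occasional uncapping could dominate a rare class of mutants without changing the doubling time.

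How much could that matter? If we take, for illustration, 60 kb at each of 32 ends, we have about 2 Mb of a 12 Mb genome. A tenfold increase confined to those regions would raise the total about 2.5-fold, while our calculation would report tenfold. The isogenic control cannot cancel this, because its telomeres are properly capped. We do not know how often this allele allows resection that far, but the proposed experiment cannot tell a local increase from a global one.

The lab should change the plan, because it risks substantially overestimating the genomic rate. We would build a second strain pair with the only CAN1 copy hundreds of kilobases from either telomere and run the same assay, which needs no sequencing. The internal ratio should scale the bulk of the genome, with the 52 kb result reported separately as a regional effect.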